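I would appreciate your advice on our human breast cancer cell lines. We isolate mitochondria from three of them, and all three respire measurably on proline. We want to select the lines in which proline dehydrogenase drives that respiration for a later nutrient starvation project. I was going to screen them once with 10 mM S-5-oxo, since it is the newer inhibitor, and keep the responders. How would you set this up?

I would select with tetrahydro-2-furoic acid (THFA), because your screen could discard useful lines. The effect of S-5-oxo depends on where mitochondria come from: 10 mM curbs proline respiration from mouse liver but leaves that from kidney almost untouched. Both are sensitive to THFA, so a nonresponder may still depend on the enzyme.

Begin each run with 5 mM proline and 2 mM ADP. Withhold glutamate, malate and succinate, which would make proline's contribution hard to isolate. Add THFA to 2, 5 and then 10 mM beside a vehicle control. Use identical proline concentrations across lines, since extra substrate weakens the inhibition. Run S-5-oxo separately if you wish, with mouse liver mitochondria to show that it is active.

Keep the lines whose respiration falls progressively with THFA, and confirm that the same doses lower enzyme activity after permeabilization. That confirmation is necessary because the tissue difference is unexplained and rests on limited mouse work. Before starting the starvation project, validate your chosen inhibitor again in intact cells.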